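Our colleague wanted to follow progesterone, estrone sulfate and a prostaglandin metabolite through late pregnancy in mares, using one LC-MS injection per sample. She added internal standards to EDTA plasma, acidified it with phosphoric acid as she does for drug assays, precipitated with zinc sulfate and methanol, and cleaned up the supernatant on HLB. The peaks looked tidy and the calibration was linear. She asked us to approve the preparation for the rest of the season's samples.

Replace the phosphoric acid with a short proteinase K digestion before running the rest. Hormones bound to protein can follow it into the pellet, and digestion probably releases them. Acid is meant to do the same job but can reduce recovery. Her linear calibration does not settle the matter, since internal standard ratios hide losses.

After equilibrating 500 µL of plasma with standards, she should add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C. Next come 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. After shaking and centrifuging in the cold, she can mix 750 µL of supernatant with 450 µL of water and load it onto conditioned HLB at about 25% methanol.

The supporting evidence is limited, and horse plasma needs its own check. She should prepare aliquots with and without enzyme, comparing raw areas for spikes added before and after preparation. She should also compare the mares' endogenous peaks, because spikes may bind differently.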